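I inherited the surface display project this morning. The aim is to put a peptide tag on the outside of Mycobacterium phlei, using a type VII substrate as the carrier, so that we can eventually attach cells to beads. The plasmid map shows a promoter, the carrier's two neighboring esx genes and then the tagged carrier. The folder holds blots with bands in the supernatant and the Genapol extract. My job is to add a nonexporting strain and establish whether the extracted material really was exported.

I should cut both esx genes out of the plasmid and change nothing else. The promoter and the carrier's ribosome-binding site, reading frame, motif and tag must all survive, so I will sequence the junction.

A motif substitution would be quicker, but it might block only shedding and leave the Genapol band at full strength. I could then abandon a working carrier as an extraction artifact. Losing the pair can remove both signals, although there is too little evidence to assume that for every carrier.

To find out for mine, I need whole cells, supernatant, extract and extracted pellet from parent and deletion. I will call the control good only if both outside fractions are blank while the cells contain enough carrier to make that meaningful. I should not expect a buildup, since blocked substrates often fail to accumulate. A cytosolic marker will reveal lysis, and an endogenous surface protein will show that export and extraction still work.

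Beads need an accessible tag, which extraction cannot prove, so I will also immunostain unpermeabilized cells.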